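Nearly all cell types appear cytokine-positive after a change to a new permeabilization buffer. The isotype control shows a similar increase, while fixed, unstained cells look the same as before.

This is almost certainly nonspecific antibody retention caused by the new buffer. The isotype rising too argues against real cytokine, and the unchanged unstained cells argue against autofluorescence, provided they also went through the new buffer.

Most likely, the new formulation has less blocking protein or a harsher detergent that exposes sticky intracellular sites. After permeabilizing, block for 15 minutes with Fc block and 2 to 5% normal serum from the antibody's host species, assuming direct conjugates. Keep about 1% BSA in the staining mix.

Next, your old antibody concentration may now be excessive. Run four or five twofold dilutions on stimulated and unstimulated cells, and choose the best separation rather than the brightest signal.

Washing may also be inadequate. Wash two or three times in permeabilization buffer, allowing a five-minute soak, before returning to ordinary staining buffer. Saponin permeabilization is reversible, so switching early can trap antibody. Check as well that any concentrate was diluted correctly and that the buffer is intended for cytokines and matches your fixative, since methanol and transcription factor buffers can behave quite differently.

To distinguish these in an afternoon, split one batch of fixed cells between the old buffer, the new buffer as used, and the new buffer with either added block, a quarter of the antibody or extra washes. Include stimulated, unstimulated and isotype samples, keep cytometer settings constant, and exclude dead cells with a fixable viability dye. You want the condition that returns unstimulated lymphocytes to baseline while preserving a distinct stimulated population.

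If none does, go back to the old buffer, or use 0.1% saponin with 1% BSA in PBS after 20 minutes in 2 to 4% formaldehyde. I'd repeat the affected runs where possible, because subtracting the isotype won't recover weak signals buried in that background.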